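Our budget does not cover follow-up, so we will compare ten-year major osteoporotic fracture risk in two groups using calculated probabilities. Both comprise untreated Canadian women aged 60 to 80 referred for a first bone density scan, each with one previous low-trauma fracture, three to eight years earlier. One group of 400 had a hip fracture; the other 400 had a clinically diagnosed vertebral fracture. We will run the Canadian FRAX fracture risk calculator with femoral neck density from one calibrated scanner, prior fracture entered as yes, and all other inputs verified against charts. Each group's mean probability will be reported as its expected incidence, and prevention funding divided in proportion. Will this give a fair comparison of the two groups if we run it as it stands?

The comparison is fair only if FRAX is about equally well calibrated in both groups, because funding follows the ratio of their means.

Country, sex, referral route and treatment status are shared, the scanner is common, and the inputs are verified. Differences in age and femoral neck density are handled by the calculator. The sharp excess risk just after a fracture is not modelled, but at three to eight years much of that has passed. With 400 women per group, sampling error should be modest.

The remaining issue is the variable that defines the groups. FRAX records prior fracture as yes or no, so two otherwise identical women receive the same probability whether they broke a hip or a vertebra. Any calculated difference therefore comes entirely from the other inputs.

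That would be harmless if both sites carried the same residual risk, but this cannot be assumed. A clinical vertebral fracture strongly predicts further vertebral fractures, which count towards the outcome, and reflects spinal fragility that femoral neck density captures incompletely. Hip fracture patients tend to have lower femoral neck density, for which FRAX already gives credit, and their excess mortality may leave less time to fracture than it assumes. The likely net effect is to understate the vertebral group's risk relative to the hip group's. The size is unknown, but for illustration, equal calculated means with a true risk ratio of 1.3 would divide funds 50:50 when 57:43 was warranted. A larger sample would not remove that bias.

As it stands, the plan will not reliably give a fair comparison. Report the means as FRAX scores that ignore fracture site, and base funding on estimates adjusted for site using external outcome data, showing how the split changes across a plausible range of adjustments.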